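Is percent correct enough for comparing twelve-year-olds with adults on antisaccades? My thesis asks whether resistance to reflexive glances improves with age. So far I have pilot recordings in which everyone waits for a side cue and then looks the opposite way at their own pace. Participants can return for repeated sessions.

No, because it merges capture, forgotten rules and response timing. Self-paced errors often fall at 160–250 ms, but latency cannot establish their cause. Urgency exposes capture near 100 ms.

Have fixation offset mean "go," present the cue 0–350 ms afterward, and require movement within 450 ms of offset. Keep even the quickest saccades. Compare the ages on curves of accuracy versus time from cue to saccade, especially where they regain 75%. Count lapses only after each group's curve flattens. Published findings disagree, so check that your curves actually dip and level off.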